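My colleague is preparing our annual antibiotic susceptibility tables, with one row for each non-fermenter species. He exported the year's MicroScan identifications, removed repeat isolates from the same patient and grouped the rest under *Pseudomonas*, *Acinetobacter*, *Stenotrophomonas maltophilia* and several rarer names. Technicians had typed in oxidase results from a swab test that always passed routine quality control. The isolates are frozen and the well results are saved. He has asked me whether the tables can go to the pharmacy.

Confirm the positive oxidase entries with another manufacturer's product before releasing the tables. Some products read *S. maltophilia* as positive where others read negative. Because the entry is part of the biotype code, it can move an isolate into another species' row, distorting both rows even though every well was read correctly. Routine controls react too clearly to reveal this.

I would ask him to proceed as follows.

1. Run both products on *Pseudomonas aeruginosa*, *Escherichia coli* and ideally ten or more confirmed *S. maltophilia* isolates from outside this dataset. These isolates matter most, and one is not enough. Test from the same overnight blood agar culture, observing each product's reading time.
2. Favor the product that leaves *S. maltophilia* negative while detecting the positive control. Agree now that it will settle disagreements, and save a discordant isolate for future lots.
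3. Regrow the non-fermenters entered as positive and test them all with the second product. Another swab of the original brand would share the original bias.
4. Record both readings and apply the agreed rule, without choosing an entry to suit an expected name. Retain positives found by both products, since some *S. maltophilia* strains are truly positive.
5. Where the entry changes, recalculate the biotype from the saved wells before repeating any panel. A switch to *S. maltophilia* at a probability of at least 85% points to the oxidase step.
6. Rebuild the tables, interpreting susceptibility under the corrected species. Document the products, lots and counts before and after retesting, keeping oxidase-related changes apart from any panel errors.

The evidence for this effect is thin, its cause is unknown, and these precautions have not been formally validated. It has not been reported for other species. His own rate of disagreement between products will show how much it matters here.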